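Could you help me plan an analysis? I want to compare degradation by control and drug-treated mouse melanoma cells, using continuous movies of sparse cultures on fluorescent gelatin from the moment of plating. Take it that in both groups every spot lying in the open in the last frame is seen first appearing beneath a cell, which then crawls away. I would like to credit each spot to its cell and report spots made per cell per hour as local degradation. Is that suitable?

Yes, it is. Outlying spots cause difficulty when all you have is a fixed image. In one mouse melanoma line, their number can change far more than the number beneath each degrading cell, and a still picture cannot tell footprints from possible delivery of protease on vesicles. That situation calls for separate counts, followed by tracking and conditioned-medium tests before anyone proposes secretion.

Your movies supply the missing history. Each outlying spot forms under a cell, so it is a footprint of local degradation, wherever that cell ends up. You do not need to analyse the medium to establish where it was made.

Follow each cell and record each new spot once, in the frame where it appears. Leave out blemishes already present at plating. Divide each cell's total by the hours you observed it, including cells that make none. Keep the spots a cell has left behind, since dropping them would undercount cells that move more. Use the same detection settings in both groups, and compare their local degradation rates as you proposed.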